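A fruit fly can emerge already climbing badly, although its gene knockdown was supposed to wait until adulthood. At 25°C, the drug-stabilised repressor holding the knockdown back works only partly. Neurons suffer during development, and the damage is mistaken for rapid adult degeneration.

In stationary cultures of the microbe Haloferax, a self-assembling fluorescent protein can form spots in as many cells without its inducer as with it. The promoter leaks, and a little protein probably suffices for a spot, albeit a dim one.

In each, a sensitive response turns leftover activity into a conspicuous effect.

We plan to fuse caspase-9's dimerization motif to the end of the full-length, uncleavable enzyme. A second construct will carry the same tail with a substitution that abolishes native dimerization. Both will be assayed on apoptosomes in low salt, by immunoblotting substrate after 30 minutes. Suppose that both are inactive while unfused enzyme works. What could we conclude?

Any verdict rests on one substitution having removed all binding, yet a partly disabled component can still drive a full response. The mutation corresponds to the imperfect repressor, and lost cleavage to the spot count, which cannot distinguish a little from a lot. The magnifier here is probably the tether, which concentrates the weakened motif beside an undamaged site. Blaming the fusion itself could therefore discard a specific block.

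Specificity remains undecided, because a mutation that destroys the dimer can leave a tethered motif fully inhibitory. This form's stronger self-association may even tighten its hold on the tail. Whereas the flies need cooler rearing, we need another construct. Scramble the motif, preserving composition and linker while displacing the key contacts, and repeat at equal protein concentrations. Activity matching unfused enzyme would support a specific block. If the scramble also inhibits, test a second scramble and the linker alone.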